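In E. coli, repressed promoters driven by T7 RNA polymerase level off above background, even at saturating repressor. This floor depends on the operator and grows with drive: the polymerase level divided by the promoter core's activation constant. Ordinary competitive-binding models send every promoter to the same background, so they overestimate repression. They also miss that output can rise again at high induction when polymerase and repressor are induced together.

The leak is T7 transcription, but its mechanism is unknown. Polymerase may reach newly replicated DNA before the repressor rebinds, or it may initiate occasionally on repressor-bound DNA.

Add a leak term outside the binding fraction:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx, with drive x = T/K_A.

G is steady-state output, and T and R are polymerase and repressor levels. For one polymerase, amplitude α, background β and exponent m are shared, K_A belongs to the core, and K_R, n and δ belong to the repressor and operator arrangement. Refit for a different polymerase.

With δx, repression parameters fitted on one core predict other cores across a hundredfold range of drive, and capture the rise under co-induction. Expect errors usually within 1.5-fold, averaged over the whole curve rather than the floor alone. Without δx, predictions are poor.

A workable way to fit it is:

1. Calibrate T and R by swapping each gene for a reporter.
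2. Titrate polymerase without repressor, leaving m free (1.34 works for T7). Get each further core's K_A from unrepressed output at subsaturating polymerase.
3. Discard operators that drive expression alone. Measure every assembled promoter without polymerase too, because joining a core to an operator sometimes creates host-driven activity. Adding that activity to β is a workable correction.
4. Titrate repressor at fixed drive and fit K_R, n and δ for each operator arrangement. Confirm that repressor expression still rises along the plateau, since inducer saturation can mimic a floor.

This holds for plasmid reporters with operators outside the core. The term also improves fits for T3 and gh-1 polymerases, though transfer between their cores isn't established. It is negligible with the sigma factor ECF11. Check predictions in other hosts, in pET-style overexpression, or when polymerase level alone changes.

Decide from your own repressor titration. If output falls to the no-polymerase control, omit δ at that drive only. If it plateaus higher, fit δ and predict a very different core, comparing on a log scale. Reuse δ across cores if the floor matches, and otherwise measure each condition.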